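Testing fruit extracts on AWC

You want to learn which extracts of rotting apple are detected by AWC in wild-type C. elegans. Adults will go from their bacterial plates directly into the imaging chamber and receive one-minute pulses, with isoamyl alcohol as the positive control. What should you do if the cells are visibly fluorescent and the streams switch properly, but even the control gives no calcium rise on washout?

Traces like these can arise when worms reach the chamber freshly fed. Such adults show no evident AWC rise after a minute of isoamyl alcohol, perhaps because their nutritional state makes the neuron less responsive. Adults that have first been away from food do respond. Replacing the indicator strain or concentrating the extracts would leave that handling problem in place.

Move adults to bacteria-free agar, carrying over as little lawn as you can. In a single session, record the control odor in about ten of them after a set wait, and in about ten taken directly from food. This comparison matters because laboratories have had differing outcomes. If the deprived worms do better, try several waits to find one that works consistently. Count from leaving the lawn to the pulse, chamber time included, and use the same total for every extract.

Apple volatiles may not follow the control's pattern, so run the first extracts in both feeding states. Score an extract as giving no detectable response only under conditions in which the positive control works.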